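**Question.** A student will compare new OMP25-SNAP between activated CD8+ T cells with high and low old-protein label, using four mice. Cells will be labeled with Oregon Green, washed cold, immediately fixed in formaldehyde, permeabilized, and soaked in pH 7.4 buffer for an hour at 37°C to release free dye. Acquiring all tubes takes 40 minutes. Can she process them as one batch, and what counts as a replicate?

**Model answer.** A delay before reading matters whenever the thing measured can be removed in the meantime, because quick disposal then resembles weak production. In living activated T cells, an hour at 37°C lets autophagy carry labeled mitochondria into acidic lysosomes, selectively dimming the cells with little old label.

This needs working membrane traffic and lysosomes, however, and her cells are fixed before the soak. They cannot perform mitophagy, and permeabilized compartments at pH 7.4 hold no acid to quench the dye. Neither the soak nor the queue allows further turnover.

She can process one batch and keep the warm soak. Within each division number, she should take each subset's median green fluorescence and subtract the tag-negative background. The mouse is the replicate, giving four paired comparisons between subsets.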